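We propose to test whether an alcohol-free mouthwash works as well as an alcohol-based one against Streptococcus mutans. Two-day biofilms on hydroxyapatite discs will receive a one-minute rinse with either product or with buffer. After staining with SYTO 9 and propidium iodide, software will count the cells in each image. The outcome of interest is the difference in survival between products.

The customary analysis calls every green object alive, which overlooks whether the cell is green inside or only around its edge. Hollow green rings, probably damaged cells, occur in Staphylococcus aureus biofilms exposed to ethanol. Results are mixed across labs and may not carry over to streptococci, but rings produced by just one mouthwash could distort our comparison.

We will therefore examine all three arms, plus an ethanol-killed control, at a resolution that distinguishes edge from centre. Companion discs will provide colony counts. Each cell will be classed as filled green without red (I), red inside (R) or hollow green (H). Should healthy buffer controls show many rings, we will titrate SYTO 9 before proceeding.

Where more rings accompany fewer colonies, we will provisionally score them as damaged and calculate I/(I+R+H) separately for each arm. A shared correction would be unsuitable because the inflation, 1+H/I, may differ between products. Arms without rings need no adjustment.

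We will judge the mouthwashes by colony counts and present the images as supporting evidence.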